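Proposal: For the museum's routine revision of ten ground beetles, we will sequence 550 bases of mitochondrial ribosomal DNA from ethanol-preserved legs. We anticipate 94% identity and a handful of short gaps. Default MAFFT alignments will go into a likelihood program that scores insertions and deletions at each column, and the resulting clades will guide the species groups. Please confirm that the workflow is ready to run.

Review: One step draws historical conclusions from details that the preceding step only estimates. In such workflows, added sensitivity to real detail brings added sensitivity to artefacts.

If MAFFT places unrelated nucleotides together, the likelihood will nonetheless give them shared ancestry and supply events to match. Species groups might then reflect the aligner's choices.

Similarity alone cannot justify approval. With ClustalW on small trees, modelling indels can fall slightly behind gaps as missing for topology even at 94% identity, despite retaining a better branch score. MAFFT on ribosomal DNA may behave differently, so I ask for one check first.

Simulate comparable ten-taxon families, delete the gaps, and rebuild the alignments with default MAFFT, matching the rebuilt identity and gap content to the beetles'. Apply both gap treatments before and after rebuilding, and bootstrap the difference in correct topologies over simulated trees. Since clades are the product, retain the indel model if it clearly leads on the rebuilt alignments, and otherwise treat gaps as missing.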